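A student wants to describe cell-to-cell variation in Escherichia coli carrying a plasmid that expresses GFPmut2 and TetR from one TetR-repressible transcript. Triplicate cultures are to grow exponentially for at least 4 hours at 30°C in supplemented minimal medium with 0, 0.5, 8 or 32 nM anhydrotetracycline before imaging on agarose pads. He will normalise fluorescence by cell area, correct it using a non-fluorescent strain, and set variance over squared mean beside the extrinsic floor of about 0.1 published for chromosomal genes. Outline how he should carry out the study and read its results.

I start with where the 0.1 comes from: fairly abundant proteins expressed from the chromosome, with tightly controlled gene dosage and signal well above background. A plasmid adds copy-number variation, which should raise noise. Here, though, extra copies also make extra TetR, and the shared transcript lets feedback correct fluctuations affecting GFP too. The floor is an empirical reference, so this circuit could legitimately fall below it.

Could different growth conditions or a different fluorophore produce that result alone? They could plausibly turn 0.1 into 0.08, so I would make little of a small gap. But GFPmut2 matures quickly compared with a doubling time of roughly an hour, giving little extra smoothing, and area normalisation removes size variation much as the benchmark does. A severalfold reduction is harder to explain that way, and these differences are shared across his four doses.

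The signal assumption is weakest without inducer, where repressed cells may approach autofluorescence. That matters if background variance is a sizeable fraction of the total, which his non-fluorescent strain will reveal. It should matter little in bright, induced cells.

I would go ahead as planned. He should maintain selection, keep cultures dilute and shielded from light, and image promptly on pads containing matching medium and inducer. Four hours gives roughly three or four doublings, reasonable for a circuit whose feedback speeds settling. After flat-field correction, he should measure several hundred cells per culture, subtract the control's mean and variance of fluorescence per area, and plot corrected variance over squared corrected mean against the mean. I expect expression to rise with dose, with noise in induced cells near or below 0.1 while feedback remains active. Values well below it can be reported as less variation than typical chromosomal genes show. Assigning that reduction specifically to feedback would take a matched plasmid without autoregulation, but his descriptive aim does not require one.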